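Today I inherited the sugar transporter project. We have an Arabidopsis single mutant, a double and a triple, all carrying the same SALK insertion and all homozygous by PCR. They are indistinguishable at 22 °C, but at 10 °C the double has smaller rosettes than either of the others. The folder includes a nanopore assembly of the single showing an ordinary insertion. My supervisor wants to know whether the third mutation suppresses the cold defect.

Before calling this suppression, I need to know whether the double carries something the triple never received. Their parents could have had different rearrangements beside the SALK insertion while giving identical bands and growing normally in the warm. The assembly describes only the single.

I will trace the founders and get long reads from all three lines, using the cold experiment's seed lots, then assemble each locus separately. Since long duplications can hide behind normal junctions, I will plot depth relative to the genome median for several hundred kilobases each way. Ratios near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Split reads will define any breakpoints, which I can use to screen the lines and parental stock by PCR and test cosegregation with rosette size.

Meanwhile I will score parental plants individually at 10 °C and start rebuilding the double and triple with an independent allele of the shared gene. I don't know how common this problem is, but real suppression should survive the rebuild.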